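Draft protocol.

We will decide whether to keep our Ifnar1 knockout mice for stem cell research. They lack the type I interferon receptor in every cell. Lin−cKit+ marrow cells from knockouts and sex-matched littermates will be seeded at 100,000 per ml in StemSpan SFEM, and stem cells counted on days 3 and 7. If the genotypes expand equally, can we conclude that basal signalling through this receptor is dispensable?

Comments. Most reviewers would ask about incomplete knockout, but these animals have no receptor left.

My concern is that one support is removed while the measurement accepts support from any source. A surviving source can then conceal the loss. Lamins, the proteins lining the nucleus, show how: a mutant that assembles badly can still sit at the nuclear rim, because a lipid anchor holds it there.

Your medium may supply the anchor. Cells in albumin-containing SFEM differentiate quickly and secrete inflammatory cytokines, many of which use other receptors. That is probably why SFEM conceals the need for APEX1 redox activity, which supports interferon-response genes. For your knockout this is only a suspicion, but you risk discarding a useful line.

Because SFEM can hide dependencies tied to basal interferon signalling, equal expansion there would not show dispensability. Amend the protocol as follows.

1. Divide each animal's cells between SFEM and low-inflammation medium containing 0.1% polyvinyl alcohol (PVA).
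2. Measure supernatant cytokines and lineage-positive cells to confirm that the environments differ.
3. Count absolute stem cell numbers, adding EPCR+CD34− gating because Sca-1 responds to interferon.
4. Compare knockout-to-control ratios between media. Masking should give a lower ratio in PVA.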